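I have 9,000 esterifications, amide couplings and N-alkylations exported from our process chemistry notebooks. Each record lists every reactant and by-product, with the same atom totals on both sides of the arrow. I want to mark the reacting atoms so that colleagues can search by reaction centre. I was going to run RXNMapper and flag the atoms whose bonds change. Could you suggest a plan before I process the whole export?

Go ahead with RXNMapper.

The time to be wary of it is when records omit co-reactants, as substrate–metabolite pairs usually do. An added oxygen then has no source, and the mapper may borrow one from elsewhere in the substrate, inventing bond changes. That is the likely reason why plain maximum common substructure alignment gives more exact labels on such pairs.

Your records list every reactant and by-product, and the atom totals agree. Each product atom therefore has a real source, so that cause is absent. The ranking of mappers on metabolite pairs should not be carried over to your reactions.

1. Standardise charges and tautomers consistently on both sides, so that drawing differences do not count as chemistry.
2. Map the complete reactions, keeping all the components.
3. Flag atoms at bonds that form, break or change order.
4. Check a random sample by hand. About 140 reactions will estimate an accuracy near 90% to within five percentage points, at 95% confidence.

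If the sample looks sound, build your search index from those labels.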